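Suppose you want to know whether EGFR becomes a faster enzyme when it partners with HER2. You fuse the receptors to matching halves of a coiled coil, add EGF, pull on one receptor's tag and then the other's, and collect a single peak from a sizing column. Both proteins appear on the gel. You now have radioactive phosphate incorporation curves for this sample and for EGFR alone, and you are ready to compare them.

Curves like these arise from every active molecule in the tube. EGF makes EGFR bind itself much more strongly than it binds HER2, and even your careful purification can leave about one homodimer per heterodimer. How they get through is unclear, but their sizes are similar, and the mixture gives both bands.

So find the composition before you compare anything. Use quantitative mass spectrometry to obtain R, the moles of EGFR per mole of HER2. If those are the only two dimers, the heterodimer fraction is f = 2/(R + 1). Your EGFR-only sample, under identical conditions, supplies the homodimer rate. Working per dimer, calculate k_hetero = [k_observed − (1 − f) × k_homo]/f, and carry through the error in f. Notice that faster homodimers inflate your raw number, so it is no lower bound.

This calculation assumes independent contributions and is untested for these receptors. Check it by replacing EGFR's dimerization arm, precursor residues 266–281, with a flexible linker. That disrupts self-pairing while sparing HER2 binding and phosphorylation in cells. Then measure the new preparation's composition as well.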